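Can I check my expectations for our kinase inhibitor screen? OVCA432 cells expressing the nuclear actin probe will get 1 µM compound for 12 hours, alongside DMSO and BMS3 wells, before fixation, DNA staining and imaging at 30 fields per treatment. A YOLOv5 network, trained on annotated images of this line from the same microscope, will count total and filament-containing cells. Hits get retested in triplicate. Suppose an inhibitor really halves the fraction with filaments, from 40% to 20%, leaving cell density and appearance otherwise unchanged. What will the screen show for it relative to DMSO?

Let's follow the counts through. The network reports filament-containing cells divided by total cells, and we are supposing that the first number halves while density and appearance stay the same. Since it was trained on this line and this microscope, we have little reason to expect it to perform differently in the treated wells.

We should still ask how classification errors affect the ratio. Missing the same share of positive cells in both groups leaves the halving intact, whereas false positives compress it. As a rough example, with 90% sensitivity and a 5% false-positive rate, DMSO reads 39% and the inhibitor reads 22%. Errors would have to be far worse than that to hide the effect, and such poor performance would be evident on annotated images held back from training.

Then we check whether 30 fields provide enough cells. At a rough 20 cells per field, we have 600 per treatment, giving a standard error on the difference of about 2.6 percentage points. Clustering within fields and variation between wells will increase that, but a gap of 17 to 20 points leaves a comfortable margin.

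We should therefore see the inhibitor at about half the DMSO value, near 20% against 40%, perhaps with a slightly compressed ratio of 0.55 to 0.6. It should stand out as a hit that reduces filaments, with similar total cell counts, and the reduction should hold in the triplicate retest.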